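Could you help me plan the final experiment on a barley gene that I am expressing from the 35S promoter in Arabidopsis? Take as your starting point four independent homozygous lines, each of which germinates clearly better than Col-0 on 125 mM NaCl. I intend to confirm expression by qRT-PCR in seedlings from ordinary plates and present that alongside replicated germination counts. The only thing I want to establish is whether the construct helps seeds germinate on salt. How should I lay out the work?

Your plan is sound. Expression on ordinary plates can mislead when overexpression lines show no benefit on salt, because a 35S-driven transcript that is abundant without stress can fall sharply under it, and a useful gene may then be dismissed. Your four lines clearly outperform Col-0, however, and you are asking only whether the construct helps. There is no negative result for a loss of transcript to explain, so you can work in the usual way.

1. Use seed of Col-0 and all four lines from parents grown together, and store it under the same conditions.
2. Sterilize and stratify all the seed alike. Sow each genotype on control medium and on 125 mM NaCl, with three biological replicates of each, and vary the positions of the genotypes among plates.
3. Choose the scoring time in advance, and count a seed as germinated when its radicle has emerged. Calculate percentage germination as 100 × seeds germinated ÷ seeds sown.
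4. Compare each line with Col-0, using the biological replicate as the unit of analysis. The control plates will show whether the seed lots are equally viable.
5. Collect seedlings from ordinary plates, extract RNA and treat it with DNase. Run qRT-PCR for the transgene and two stable reference genes, including Col-0 and reactions without reverse transcriptase as negative controls.
6. Calculate ΔCt = Ct(transgene) − mean Ct(references) for each sample. A lower value means more transcript. State in the legend that these measurements come from unstressed seedlings.
7. Show the four lines separately, since agreement among independent insertions is what ties the advantage to the construct.

Even if some transcript were lost on salt, the lines would still have their advantage, and your answer would be the same. Keep the expression check on ordinary plates, and report that the construct improves germination at this salt concentration.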